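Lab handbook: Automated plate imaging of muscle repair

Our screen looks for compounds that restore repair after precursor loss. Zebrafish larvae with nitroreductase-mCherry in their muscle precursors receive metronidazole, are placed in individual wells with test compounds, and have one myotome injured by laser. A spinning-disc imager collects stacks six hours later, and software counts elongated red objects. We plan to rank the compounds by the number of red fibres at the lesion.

Rank compounds only on fibres that gain lasting label, and replace the single scan with a time course. After ablation, injured fibres can briefly turn red without fusion, probably by admitting mCherry from dying cells. Software counts these too, so a six-hour hit may reflect no repair at all.

1. Include metronidazole and vehicle wells, with lasered and intact myotomes in each larva. The false signal needs both ablation and injury, so neither control alone will reproduce it.
2. Scan before lasering, at six hours, and daily for three days with unchanged settings. Align the stacks so that each fibre has a history.
3. Remove objects that were red beforehand, and lesion fibres that redden within hours and fade. Report both totals, since neither represents new repair.
4. Score persistent label appearing at about one to two days. Set the window from vehicle wells, because lesion size affects timing.
5. Review hits with frames every ten minutes, looking for a mononucleate cell merging as label spreads. Uptake is only inferred, so doubtful fibres deserve direct observation.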